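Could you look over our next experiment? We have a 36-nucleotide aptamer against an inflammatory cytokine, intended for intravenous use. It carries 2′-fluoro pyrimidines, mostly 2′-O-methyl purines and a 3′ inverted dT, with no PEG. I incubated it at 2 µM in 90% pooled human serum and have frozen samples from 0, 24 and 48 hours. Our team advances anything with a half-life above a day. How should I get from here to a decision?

Repeat the incubation in several separate human sera, with a clinically validated aptamer alongside, and base your decision on that comparison. Nuclease activity varies enough to shift a modified aptamer's half-life more than tenfold. A mild pool could pass a fragile molecule, while an aggressive one could fail even an approved drug's oligonucleotide.

1. Obtain at least three independent human sera, none heat-inactivated. Add serum from your planned animal species, without treating it as a human substitute.

2. Order the pegaptanib oligonucleotide, 3′-capped and without PEG to match yours. Unmodified RNA disappears too quickly to calibrate anything.

3. Rank the sera by how fast they degrade this benchmark, and freeze aliquots of the most reactive.

4. Incubate both molecules in parallel in every serum at 37 °C, keeping your 2 µM and 90% conditions. For time zero, quench the serum before adding aptamer. Sample at 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours, adjusting until several points bracket each half-life.

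5. Measure the full-length fraction by denaturing PAGE and fit exp(−kt). The half-life is 0.693/k. If over half survives to the end, report a lower bound.

6. Divide your aptamer's half-life by the benchmark's, reporting each serum separately. If neither decays, find a more reactive serum.

7. Advance if the ratio is at least 1 in reactive serum and survival in ordinary sera covers your intended use. Redesign if yours is reproducibly worse, since PEG is unlikely to rescue it. Repeat close calls independently, and check that surviving material still binds the cytokine.

This schedule and rule rest on little evidence, and how common reactive sera are is uncertain. Pegaptanib is also injected into the eye, so beating it does not establish intravenous suitability. Circulation time depends on renal clearance and needs measuring in vivo.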